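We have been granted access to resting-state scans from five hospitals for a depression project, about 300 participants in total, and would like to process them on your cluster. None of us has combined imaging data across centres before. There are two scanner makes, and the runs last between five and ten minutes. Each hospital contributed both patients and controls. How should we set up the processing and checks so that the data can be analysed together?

Run everything through one pipeline, check quality by site, and account for site in the analysis. Having patients and controls at every hospital helps greatly, because it lets you separate site from diagnosis.

1. Collect each site's protocol, including TR, voxel size, slice timing, phase encoding, field maps, eyes open or closed, and any upgrades. Tabulate diagnosis, age, sex, medication and severity by site, and confirm that your agreements allow storage on the cluster.
2. Convert to BIDS with unique participant IDs, validate, and run MRIQC. Pilot two or three people per site first, as metadata differ between manufacturers.
3. Use one fMRIPrep container version and output space. Budget roughly eight cores, 16 to 32 GB and up to a day per person, with a few terabytes of working space. Use field maps where available and fieldmap-less correction otherwise.
4. Denoise identically in XCP-D or Nilearn. I would use 24 motion parameters, white matter, CSF and global signals, a 0.01 to 0.1 Hz filter and censoring at about 0.3 mm, then repeat without the global signal.
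5. Set exclusions in advance. Four retained minutes is a workable minimum, since five would exclude almost everyone with the shortest runs. Check later that results hold with everyone trimmed to the same duration.
6. Inspect registrations, and plot motion, temporal SNR and exclusions by site and diagnosis. Use one atlas, such as Schaefer 200 plus subcortical regions, keep parcels covered at every site, and compute Fisher transformed correlations.
7. Within each site, correlate every connection with mean displacement, the number of censored frames and the proportion retained. Motion in retained frames can look ordinary while data loss still affects connectivity. Compare each distribution of correlations with one from shuffling participants, aiming by convention for over 95% overlap. If any falls short, revisit denoising or exclude extreme cases and recheck before testing diagnosis. Judge data loss by proportion, since counts penalise longer runs.
8. Model diagnosis with site, age, sex and mean displacement as covariates, correcting for multiple comparisons. ComBat is a good alternative if variance also differs between sites, provided you preserve diagnosis, age and sex in its model. For prediction, fit any harmonisation on training data only.

Finally, plot the patient versus control effect for each hospital and repeat the analysis leaving each out in turn. A finding that depends on one hospital needs caution.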